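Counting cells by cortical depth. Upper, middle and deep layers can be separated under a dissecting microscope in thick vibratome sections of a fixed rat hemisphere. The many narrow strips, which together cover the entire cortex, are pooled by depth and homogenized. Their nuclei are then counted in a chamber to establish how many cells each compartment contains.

Keep the opposite hemisphere unsectioned and count its cortex whole, using identical outer borders and white matter trimming. For each rat, multiply every compartment by F = whole count / summed compartment counts, then average across animals. This assumes symmetric hemispheres and equal proportional loss at every depth.

Careful collection alone is insufficient, because finely dissected sections can yield 25-30% fewer nuclei with nothing visibly missing. A factor near 1.4 is a tentative fallback for gelatin-embedded mouse cortex cut at 200 μm. Rat vibratome strips need their own measured factor.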